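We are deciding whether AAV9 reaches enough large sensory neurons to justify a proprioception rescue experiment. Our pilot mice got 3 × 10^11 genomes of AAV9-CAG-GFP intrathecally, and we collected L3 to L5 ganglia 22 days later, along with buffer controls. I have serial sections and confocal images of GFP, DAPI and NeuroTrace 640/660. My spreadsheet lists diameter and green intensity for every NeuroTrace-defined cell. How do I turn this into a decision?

Go back to the GFP images and find the neurons that never reached your spreadsheet. With this dose and route, intensely expressing neurons can be blank in NeuroTrace. If some are large, your table understates delivery to the very population you hope to rescue.

1. Working blind on unsaturated images, display the existing outlines and add green cells with neuronal form and a recognizable nucleus. Record their diameters and set ambiguous profiles aside.
2. Classify all cells with one threshold from the buffer controls.
3. For each mouse, take neurons above about 22 µm and compute 100 × (original positives + added positives)/(original neurons + added positives). Repeat for smaller neurons. Keep the initial figures alongside, as the correction is unproven and could be minor.
4. Stain intervening sections with hematoxylin and eosin, and grade mononuclear cell accumulation and satellite cell nodules under code. Nodules mark places where neurons have been lost.
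5. Check whether neurons per section or the large-cell share fell relative to controls.

Proceed if coverage meets your needs and the ganglia look healthy. If there are lesions, your figure covers surviving neurons only, and I would reassess at a lower dose before attempting rescue.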